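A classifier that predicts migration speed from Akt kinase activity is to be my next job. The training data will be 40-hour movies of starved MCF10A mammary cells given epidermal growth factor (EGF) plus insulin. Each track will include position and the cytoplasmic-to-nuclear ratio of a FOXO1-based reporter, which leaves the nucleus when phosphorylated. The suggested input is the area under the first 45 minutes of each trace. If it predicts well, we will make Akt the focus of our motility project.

A quick fit could send the project after Akt on evidence that doesn't single it out. In starved MCF10A cells receiving EGF plus insulin, roughly the first hour of this reporter's response lacks specificity for Akt. The suggested input lies wholly within that hour. Even excellent predictions on held-out cells would not tell me which kinase the input represents.

So I need to settle the input before training anything. I'll request vehicle wells and separate dose series of two Akt inhibitors, MK2206 and ipatasertib, in the same imaging run. From those, I'll locate the period when both drugs suppress the response. My Akt feature will be each cell's median ratio over a window inside that period, perhaps 8.5–40 hours. That choice also clears the first 4–8 hours, when possible saturation could flatten differences between cells.

I must keep the first hour from slipping back in through whole-trace peaks or totals. I'll remove those frames before extracting features, train on the validated medians, and base my recommendation on that model.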